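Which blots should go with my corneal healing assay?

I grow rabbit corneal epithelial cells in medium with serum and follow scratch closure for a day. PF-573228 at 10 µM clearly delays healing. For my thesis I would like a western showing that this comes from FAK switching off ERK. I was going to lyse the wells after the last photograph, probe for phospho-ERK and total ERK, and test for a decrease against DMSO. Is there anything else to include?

What stands out is that you are testing only for a decrease, at only one time. The pathway diagram predicts a drop, and serum inputs might flatten it, but ERK can also go up. In Caco-2 cells your drug can raise phospho-ERK well above vehicle within an hour and hold it there at 24 hours, while FAK phosphorylation falls and wounds close more slowly. Other labs see decreases or no change with FAK inhibitors in other cells, so you need to find the direction in your corneal cultures. Delayed healing cannot tell you.

1. Prepare sister wells for lysis at about one hour and at the last photograph, with DMSO wells for both. Match the serum, coating, density and dosing schedule to your scratches. An early sample alone misses rebound, and a late one alone misses temporary suppression.

2. Probe every lysate for FAK-pY397, total FAK, phospho-ERK and total ERK. Keep all four if you add a MEK inhibitor, since blocking downstream can activate FAK.

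3. For each kinase, compute fold change = (phospho/total with drug) ÷ (phospho/total with DMSO at the same time).

4. Use two-sided tests, and set the replicate number from a pilot. Pay particular attention to late ERK, which may scatter most.

5. Decide whether the drug worked from pY397. A darker phospho-ERK band is no reason to throw out the stock.

6. If early and late responses point opposite ways, add intermediate harvests and compare closure over those intervals. That shows how long any suppression lasts and whether the delay coincides with it.

7. If ERK overshoots, try several doses and either an unrelated FAK inhibitor or a knockdown. A rise that persists across these supports an on-target effect, although it would not prove that feedback is responsible.

Write the thesis claim once you have seen both time points.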